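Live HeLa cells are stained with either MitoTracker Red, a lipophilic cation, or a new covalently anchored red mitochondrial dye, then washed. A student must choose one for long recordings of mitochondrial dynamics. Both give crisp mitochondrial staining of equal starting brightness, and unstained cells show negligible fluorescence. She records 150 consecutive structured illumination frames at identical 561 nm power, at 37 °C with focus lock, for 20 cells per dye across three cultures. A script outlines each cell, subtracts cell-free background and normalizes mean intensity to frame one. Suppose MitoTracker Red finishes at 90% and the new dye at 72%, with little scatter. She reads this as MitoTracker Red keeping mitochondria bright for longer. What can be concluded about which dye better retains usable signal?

If MitoTracker Red keeps mitochondria bright for longer, its cells should lose less intensity, as they do. Starting brightness and laser power match, autofluorescence is negligible, and focus is locked. With little scatter across three cultures, I accept that 90% versus 72% is a real difference.

Could I get that 90% while the mitochondria faded, though? The script averages over the whole cell, so it counts dye wherever it sits. A lipophilic cation accumulates because of the mitochondrial membrane potential, and repeated illumination can damage mitochondria and collapse that potential. MitoTracker Red can react with thiols, but any unreacted fraction remains free to escape into the cytoplasm and other membranes. There it would still lie inside the outline, and subtracting cell-free background would not remove it. The cell mean could barely change while mitochondrial contrast disappeared.

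The anchored dye should stay put, so its 28% loss is more likely to be bleaching, with the remainder still on mitochondria. For scale, if a third of MitoTracker's remaining signal had moved out, its mitochondria would be at 60% against a brighter background, and the ranking would reverse. I don't know that this happened, but crisp staining at the start says nothing about frame 150. Nor can I award the win to the new dye, since it could stay bright on mitochondria that were swollen and damaged.

The existing recordings should separate these cases. True retention would leave sharp mitochondria against dark cytoplasm, whereas leakage would dim them as the cytoplasm brightened. Reconstruction can suppress diffuse light, so the averaged raw images are the better place to look.

For now I can conclude only that MitoTracker Red retains more whole-cell fluorescence. She should remeasure the same recordings as mitochondrial intensity above nearby cytoplasm over time, and choose the dye that keeps that contrast longer while the mitochondria retain normal shape and movement.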